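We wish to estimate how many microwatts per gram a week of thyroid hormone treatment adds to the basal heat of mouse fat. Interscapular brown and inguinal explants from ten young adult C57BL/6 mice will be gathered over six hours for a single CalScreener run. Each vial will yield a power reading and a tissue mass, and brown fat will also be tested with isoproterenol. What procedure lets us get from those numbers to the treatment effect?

An explant's basal heat depends on how it was held, and six hours on ice lowers it in both mouse depots. Write the measurement as

q = (sample power − blank power) / mass = r × b,

where b is fresh output per gram and r is the fraction retained. For brown fat after six hours in iced BIOPS, a mitochondrial preservation buffer, r is about one half.

Neither blanks nor weighing remove r. Even if both groups share it, their difference becomes r × (treated b − control b), which understates the effect.

Stimulation cannot vouch for r either. Chilled brown fat still reaches a high output S with isoproterenol, and the fold change S/(r × b) grows as r shrinks.

We must therefore keep r near one at the bench, which warm holding largely achieves. Immerse weighed pieces immediately at 37 °C in high-glucose DMEM containing GlutaMAX, HEPES and 1% BSA. Load them together with medium-only blanks within six hours, equilibrate for 30 minutes, stabilize for 15, and take treated minus control q separately for each depot.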